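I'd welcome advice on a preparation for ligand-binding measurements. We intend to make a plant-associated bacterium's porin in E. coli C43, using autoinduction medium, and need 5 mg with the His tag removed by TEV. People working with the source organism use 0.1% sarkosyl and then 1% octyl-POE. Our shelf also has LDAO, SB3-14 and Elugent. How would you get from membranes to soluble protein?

Decide what the membranes will be exposed to before you decide on the extracting detergent. Solubility can depend on a sample's history as well as on the final buffer, and a two-stage method may behave differently once the protein is made in another species.

The history here would be the sarkosyl stage. It can leave a porin expressed in E. coli stuck in the pellet, even in detergent that extracts it from untreated membranes. You could work through your entire shelf, recover little, and conclude that C43 makes it badly. This rests on a single porin, with no known mechanism or safe concentration, and plenty of others are unaffected.

Start by comparing small membrane portions with and without sarkosyl, blotting equal proportions of each wash, extract and pellet. Run a trial cleavage in each candidate detergent, as TEV can fail in SB3-14 yet work in Elugent. If sarkosyl gives good recovery, keep it.

Otherwise, homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% Elugent, with EDTA-free protease inhibitors. Rotate overnight at 4 °C and spin at 100,000 × g for one hour. Dilute the supernatant fourfold, bind to nickel, wash with 30 mM imidazole in 0.25% Elugent, and elute with 250 mM imidazole. Cleave while dialysing to 10 mM imidazole; a second nickel pass and gel filtration should then clear the remaining inner membrane proteins.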